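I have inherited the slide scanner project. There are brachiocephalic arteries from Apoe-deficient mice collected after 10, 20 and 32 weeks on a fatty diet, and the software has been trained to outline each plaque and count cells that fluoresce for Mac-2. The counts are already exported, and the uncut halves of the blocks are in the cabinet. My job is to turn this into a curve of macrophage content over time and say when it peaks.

Before I plot anything, I should ask what the software is counting. Mac-2 is galectin-3, which only some plaque macrophages carry. I can expect it on most of them early and on only a minority late. My curve could therefore turn downward while macrophages are still accumulating. Automation will not help, because the scanner will miss the same unlabelled cells every time.

What I need most is a broader count, so I will go back to the blocks.

First, I will stain three to five sections per mouse for CD68, galectin-3 and nuclei, and have the software count across each entire plaque. CD68 will supply the macrophage curve.

Next, for every mouse, I will calculate f as double-positive cells divided by all CD68-positive cells. That describes phenotype, so it gets its own graph, compared across ages.

Then I can check the old export. The late-to-early macrophage ratio should be roughly the Mac-2 ratio multiplied by f(early)/f(late). If f were to halve, a flat Mac-2 count would mean twice the macrophages. This is only a check on the CD68 result, and it needs my own f values, since antibody, threshold and artery may all shift them.

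I also want a smooth muscle actin co-stain, because smooth muscle cells can acquire CD68. They can lose actin too, so I cannot settle their origin without lineage tracing. If anyone asks whether the older plaques are less stable, I will need collagen, smooth muscle and necrotic core measurements before answering.

Could the existing counts be enough? They could if f proved high and similar at all three ages, which I doubt. Should the blocks be unusable, I will label the curve as Mac-2-positive cells and state that total macrophage content, and hence its peak, is undetermined.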